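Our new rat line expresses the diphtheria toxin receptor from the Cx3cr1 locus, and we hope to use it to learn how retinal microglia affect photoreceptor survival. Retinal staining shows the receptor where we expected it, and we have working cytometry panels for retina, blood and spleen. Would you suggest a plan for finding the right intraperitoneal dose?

The usual approach is to escalate until the retina responds and then check blood and spleen, but this overlooks more sensitive cells elsewhere. In mice, lung interstitial macrophages express Cx3cr1 and Tmem119, and targeting through both removes them at about a tenth of the dose that reduces brain microglia.

Map Cx3cr1 across rat organs and sample accordingly, including lung. Test vehicle and doses reaching well below the retinal threshold. Count each population on days 1, 3 and 7 to catch losses before recovery. The mouse ratio may not hold, so let your own counts decide.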